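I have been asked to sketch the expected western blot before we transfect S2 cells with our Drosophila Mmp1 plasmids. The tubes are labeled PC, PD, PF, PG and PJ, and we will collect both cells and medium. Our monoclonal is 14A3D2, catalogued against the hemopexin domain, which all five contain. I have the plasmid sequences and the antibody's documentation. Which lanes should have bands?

What catches my eye is that the hemopexin domain lies next to the alternatively spliced tail. The immunogen extends into that tail, so the catalogue description cannot justify five positives. Counting only the isoform used for immunization would give too few.

I will translate the inserts, merge identical proteins and align each against the entire immunogen. PD, PF and PG are one secreted protein, which contains the whole immunogen, so all three should react. GPI-anchored PC shares about 30 residues with them beyond the hemopexin domain, and the shorter PJ lacks that stretch. Since 14A3D2 recognizes PF and PC but misses PJ, its epitope probably lies there, although proof would take a deletion or peptide competition.

My sketch therefore leaves PJ blank. PD, PF and PG get bands in both fractions, about 9 kDa smaller in medium, consistent with pro-domain removal. PC belongs mostly in lysate. Unconcentrated medium may be faint.

To distinguish a missed protein from a failed transfection, I will run tagged versions beside empty vector, probing with 14A3D2 and rabbit anti-tag in separate fluorescence channels.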